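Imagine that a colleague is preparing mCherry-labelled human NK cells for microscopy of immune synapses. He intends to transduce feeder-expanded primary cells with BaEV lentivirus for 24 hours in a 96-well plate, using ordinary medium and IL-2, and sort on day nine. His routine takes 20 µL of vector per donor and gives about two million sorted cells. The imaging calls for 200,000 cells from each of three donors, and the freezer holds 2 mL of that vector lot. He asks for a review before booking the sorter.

He should go ahead with the protocol as written. It supplies about ten times as many labelled cells as the imaging requires, and all three donors together will consume 60 µL of a 2 mL supply.

The medium becomes worth changing when vector is scarce or too few modified cells come through. In those circumstances, extra vector is an inefficient remedy for expanded NK cells, and thickening small cultures to 3 centipoise with methylcellulose raises BaEV transduction severalfold. He has neither shortage. The sort will remove the unlabelled cells, so a higher starting percentage would chiefly add to a surplus he already has, while giving him another reagent to prepare.

The rest of his plan is sound. BaEV is a suitable envelope for these cells, a day of exposure is sufficient, and waiting until day nine avoids selecting on early fluorescence that does not last. He can book the sorter, transduce in his ordinary medium, and collect the 200,000 cells he needs from each donor.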